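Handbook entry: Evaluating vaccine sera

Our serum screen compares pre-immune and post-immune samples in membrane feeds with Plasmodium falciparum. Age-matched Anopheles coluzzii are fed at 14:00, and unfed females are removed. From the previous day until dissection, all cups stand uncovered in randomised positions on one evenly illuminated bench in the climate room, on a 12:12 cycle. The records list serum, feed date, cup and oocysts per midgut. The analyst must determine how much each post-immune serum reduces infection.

Use the standard comparison with matched controls. Lighting biases such a comparison when it differs between groups around the meal. Mosquitoes kept dark from a few hours before feeding until the next morning tend to have higher oocyst prevalence and intensity, even when they feed at the same hour and take similar meals. Our cups all share one evenly lit bench throughout, so neither serum group has that advantage.

1. Pair each post-immune serum with its pre-immune control from the same feed. Cultures vary in infectivity, so a control from another day is a poor reference.
2. Summarise the controls first. Look for at least 50% prevalence and at least five oocysts per midgut, because sparse infections make a reduction hard to measure. Flag feeds that fall short.
3. Analyse infected versus uninfected midguts with a binomial model. Enter serum as a fixed effect and feed and cup as random effects, because mosquitoes handled together are not independent.
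4. Analyse counts with a negative binomial model of the same structure, since a few midguts often carry many of the oocysts. Add zero inflation if there are more empty midguts than the model predicts. Leave lighting out of both models, as it does not vary between cups.
5. Calculate efficacy as 100 × (1 − treated/control), once for prevalence and once for mean count. Both are needed because prevalence saturates, and a serum can remove many oocysts while clearing few mosquitoes entirely.
6. Inspect each feed separately, so that one unusual day does not determine the conclusion.
7. Report efficacy with confidence intervals and the control values, so that readers can judge how demanding the test was.

These records need no adjustment or repeat feed under covers. The comparison is fair because both groups received the same light, and the reduction can be read as the serum's effect.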